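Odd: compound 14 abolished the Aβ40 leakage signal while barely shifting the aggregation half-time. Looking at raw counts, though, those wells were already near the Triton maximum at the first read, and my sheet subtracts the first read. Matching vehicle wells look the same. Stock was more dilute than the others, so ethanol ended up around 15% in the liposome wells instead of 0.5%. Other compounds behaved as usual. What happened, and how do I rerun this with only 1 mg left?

The 15% ethanol almost certainly made the liposomes leak before the first read, as the matching vehicle wells indicate. With no dye left to release, subtracting that read made complete leakage look like complete protection. Compound 14's effect on leakage is therefore still unknown.

1. Make a stock at 200 times the final concentration, giving 0.5% ethanol. At a molecular weight of 400, for example, 1 mg in 250 µL gives 10 mM, enough for hundreds of 100 µL wells at 50 µM. Dissolve it in its vial to avoid losses. If it is already in solution, dry it under nitrogen first.
2. If it won't dissolve, try DMSO on a dried aliquot, with its own vehicle control.
3. Before using Aβ40, test liposomes with buffer, vehicle and compound alone. All should stay low, while a 15% ethanol well should reproduce the artefact. Add Triton with and without compound to check for quenching.
4. Rerun in triplicate with fresh liposomes, reading a baseline before adding sample. Normalise between that baseline and each well's final Triton reading, and have the sheet flag high starting counts.

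If the compound itself causes leakage, titrate down to a concentration that doesn't. Repeat the aggregation measurement too if those wells had extra ethanol, since it can alter the kinetics.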